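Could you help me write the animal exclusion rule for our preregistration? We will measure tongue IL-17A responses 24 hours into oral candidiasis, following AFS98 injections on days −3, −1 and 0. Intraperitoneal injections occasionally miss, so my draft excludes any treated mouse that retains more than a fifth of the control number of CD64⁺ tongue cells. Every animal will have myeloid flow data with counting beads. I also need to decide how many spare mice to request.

That rule could discard nearly every correctly dosed mouse. With this schedule, the tongue's Langerin⁻ macrophage-like cells remain about as numerous as in infected controls, and monocytes keep arriving. The population that largely vanishes is the Langerin⁺ dendritic cells, which also stain strongly for CD64. Base the rule on them.

1. Pilot AFS98 against isotype in infected animals. The expected pattern has only limited support, and you need your own estimate of its spread.
2. Free the epithelial cells by digesting trimmed, minced tongue with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I (45 minutes, 37°C). Skip gradient separation.
3. Obtain absolute numbers of live CD45⁺CD11c⁺MHCII⁺ cells, subdivided by Langerin and CD11b, with Ly6C⁺CCR2⁺ cells listed separately.
4. Choose a Langerin⁺ count that separates the pilot groups, checking against epithelial sheets so that poor recovery cannot pass as depletion.
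5. Fix that cutoff in advance and budget spares from how often treated mice exceed it.

Register Langerin⁻ counts as an outcome, and never exclude a mouse because those cells survived.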